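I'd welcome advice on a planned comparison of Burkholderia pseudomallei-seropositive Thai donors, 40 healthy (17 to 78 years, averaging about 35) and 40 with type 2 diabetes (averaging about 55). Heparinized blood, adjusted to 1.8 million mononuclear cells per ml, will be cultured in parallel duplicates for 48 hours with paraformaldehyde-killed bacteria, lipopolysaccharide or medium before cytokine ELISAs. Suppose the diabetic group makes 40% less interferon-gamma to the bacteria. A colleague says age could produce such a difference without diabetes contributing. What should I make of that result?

My first question is how steep an age effect would have to be. The groups differ by about 20 years, so producing a 40% deficit unaided would take a fall of roughly 23% per decade. Someone aged 75 would then make only about a quarter as much interferon-gamma as someone aged 25.

That seems too steep for this assay. The response to killed B. pseudomallei comes largely from NK cells and memory T cells, helped by monocyte IL-12 and IL-18. Ageing most clearly depletes naive T cells, which contribute little in 48 hours, while NK and memory populations are generally maintained through middle age. Everyone is seropositive, and older residents have had longer for exposure to boost their memory. Adjusting the mononuclear count also removes differences in total cell input, although not in subset proportions. Age could shift the estimate modestly in either direction, but I doubt it would supply the whole gap.

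The design also lets me examine this directly, because the healthy donors span 17 to 78 years. I would plot background-subtracted interferon-gamma against age in that group, fit log response against diabetes and age together, and compare the groups over their shared age range. If my colleague's alternative were to mirror yours and age were responsible, older healthy donors would resemble the diabetic donors and the diabetes term would shrink towards zero. With a healthy mean of 35, older controls will be fairly few, so I would favour them in any remaining recruitment.

I would read the result as a reduced interferon-gamma response associated with type 2 diabetes, and expect most of it to survive age adjustment. I would report the adjusted ratio alongside the raw 40%, using the lipopolysaccharide wells to see whether the deficit extends to another stimulus. That association would include the effects of diabetes treatment as well as the disease itself.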